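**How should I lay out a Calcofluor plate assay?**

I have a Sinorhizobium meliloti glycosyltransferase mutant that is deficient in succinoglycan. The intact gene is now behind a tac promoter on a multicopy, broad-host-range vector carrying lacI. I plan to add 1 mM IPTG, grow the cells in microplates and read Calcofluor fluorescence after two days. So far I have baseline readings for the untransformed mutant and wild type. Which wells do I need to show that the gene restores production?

**Accepted answer**

Make the wells without IPTG a main test of rescue, and add wells in which you induce the same construct in the wild type. A multicopy tac promoter usually leaks, possibly enough to restore succinoglycan. At 1 mM IPTG, surplus enzyme could suppress production, leaving dim wells that you would blame on the wrong gene.

Your rows should contain wild type with empty vector (W), mutant with empty vector (M), mutant with insert (C) and wild type with insert. Inoculate them from independent IPTG-free precultures. Use a medium that doesn't repress basal expression, which is the reason people using arabinose vectors omit glucose.

Your columns should cover zero and 1 mM IPTG, preferably with exploratory steps such as 0.01 and 0.1 mM. A well average can conceal uneven induction among cells.

Log optical density throughout. Replace the fixed two-day endpoint with readings at equivalent growth phases, then divide blank-corrected fluorescence by density. A badly delayed well remains incomparable even after normalization. For every column, work out percent rescue as 100 × (C − M)/(W − M), using that column's controls.

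Interpret the plate in this order.

1. If the zero column shows rescue consistently, the gene complements, whatever happens at 1 mM.
2. If the induced wild type with insert is dimmer or slower than W, disregard failed rescue in that column.
3. If that strain is healthy and rescue falls short, use more IPTG. Settle on the smallest amount giving roughly wild-type signal with normal growth.
4. If nothing rescues, test a single copy with its own promoter before abandoning the gene.

Score a second trait across the doses if possible, since its requirement may differ. Suppression by excess glycosyltransferase is thinly documented and unexplained, and some genes do need inducer. This layout lets you check yours.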